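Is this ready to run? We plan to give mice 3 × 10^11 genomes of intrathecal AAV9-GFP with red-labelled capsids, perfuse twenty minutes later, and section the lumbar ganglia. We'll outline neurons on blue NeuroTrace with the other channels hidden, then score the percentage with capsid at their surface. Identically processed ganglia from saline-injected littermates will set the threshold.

**Best answer:** Autofluorescence is the usual objection, but your saline controls cover that.

More interesting is that you recognise treated cells by a stain. If treatment alters a cell enough to remove its identifying signal, the most affected cells escape the count. Microglia lacking the actin regulator Arp2/3, for instance, can lose much of the surface marker used to collect them, for unknown reasons.

Three weeks after a dose like yours, some intensely green neurons lack NeuroTrace and others have been replaced by satellite cell nodules. Counting then calls for a search of the GFP channel and damage scoring.

Those changes need time in a living animal, though. Twenty minutes is too short for GFP to accumulate or for an inflammatory response to destroy neurons, so the Nissl substance will still be there. Go ahead: outline nucleated neurons blind on NeuroTrace, apply your one threshold, and report a percentage for each mouse.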